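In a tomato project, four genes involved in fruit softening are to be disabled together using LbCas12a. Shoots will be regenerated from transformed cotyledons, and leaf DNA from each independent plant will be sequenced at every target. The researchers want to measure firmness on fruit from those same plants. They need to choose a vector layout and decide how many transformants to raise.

Each shoot carries whatever edits accumulated in its founding cells and their descendants. A site can thus be wild type, monoallelic, chimeric or biallelic, and a useful plant must be biallelic four times over. Call the fraction of such plants f. Among n independent lines, the chance of having none is (1-f)^n. Holding that to 5% gives n ≥ ln(0.05)/ln(1-f), which is 29 lines for an f of 0.1 and three for 0.7.

The workload therefore turns on f, which depends heavily on guide expression. In rice, relying on Cas12a to process a compact array can keep f below half, even with a dedicated strong promoter and terminal ribozymes. Bringing f close to one takes a separate Pol II guide cassette together with ribozymes around every guide. Start, then, with four tandem hammerhead-crRNA-HDV units under a strong Pol II promoter active in tomato, and express the nuclease from another.

Laboratories report mixed outcomes, and tomato may rank designs differently. Check by measuring f in at least 30 lines per layout, keeping the spacers identical.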